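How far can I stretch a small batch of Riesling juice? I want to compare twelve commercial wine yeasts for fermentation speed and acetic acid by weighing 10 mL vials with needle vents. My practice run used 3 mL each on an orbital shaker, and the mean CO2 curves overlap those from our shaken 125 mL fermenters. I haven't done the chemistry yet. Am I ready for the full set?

Use 5 mL per vial and switch the shaker off. Agitation makes these little ferments less repeatable, probably by bringing in oxygen. At 5 mL it usually reduces acetic acid, but at 3 mL it sends both acetic acid and acetaldehyde far above wine levels. Your overlapping curves can't reveal that.

Experience varies between labs, so first try four yeasts, six vials each, both your way and static. Favor the lower within-strain CVs (100 × SD / mean), and look for roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.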